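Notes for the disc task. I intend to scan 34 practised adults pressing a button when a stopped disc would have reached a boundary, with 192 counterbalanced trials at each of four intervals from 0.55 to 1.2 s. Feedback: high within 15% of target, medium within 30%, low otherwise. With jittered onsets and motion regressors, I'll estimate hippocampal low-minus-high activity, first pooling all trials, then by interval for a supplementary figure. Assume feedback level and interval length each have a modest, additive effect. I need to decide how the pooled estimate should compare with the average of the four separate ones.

The scoring windows are percentages of the target interval. This matters because timing errors grow with duration. With fixed windows, long intervals would collect more low feedback, and the pooled contrast would partly compare long trials with short ones, or slow discs with fast ones.

Here, though, the high window widens from about ±83 ms at 0.55 s to ±180 ms at 1.2 s, and the low boundary moves from ±165 to ±360 ms. Timing variability over this range grows roughly in proportion to duration, so the windows keep pace with it. Each interval should yield a broadly similar mix of feedback, and each contributes the same 192 trials.

The match will not be perfect. Motor noise counts for relatively more at the shortest interval, and responses tend to drift towards the middle of the range, which costs some accuracy at both ends. To distort the pooled estimate, however, low and high trials would need substantially different interval compositions, along with a sizeable interval effect. As a rough illustration, if the shortest interval's share were ten percentage points greater among low trials than high trials, entirely at the expense of the longest, the bias would be only a tenth of the activity difference between those extremes. With a modest interval effect, that is small.

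Additivity means that the true low-minus-high difference is the same at every interval. The interval contribution cancels within each separate contrast and very nearly cancels in the pooled one.

The pooled estimate should therefore be approximately equal to the average of the four separate estimates, with the same sign and only minor differences from weighting and noise. Each separate estimate uses about a quarter of the trials, so its within-participant standard error will be roughly double. I will keep the pooled contrast as the main result and expect the supplementary values to scatter around it.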